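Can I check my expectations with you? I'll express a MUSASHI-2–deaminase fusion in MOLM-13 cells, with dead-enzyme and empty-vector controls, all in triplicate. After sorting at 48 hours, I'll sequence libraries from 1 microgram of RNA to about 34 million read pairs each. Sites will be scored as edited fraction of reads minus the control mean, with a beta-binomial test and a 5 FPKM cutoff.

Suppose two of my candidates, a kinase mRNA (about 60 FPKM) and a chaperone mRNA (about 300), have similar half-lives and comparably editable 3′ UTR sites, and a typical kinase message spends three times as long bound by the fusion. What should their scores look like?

My first thought is that the kinase should score about three times higher. Each message has three times the exposure to the deaminase, with similarly editable sites and a similar lifetime in which to collect edits.

Could the chaperone's fivefold greater abundance undo that? It may give more edited reads, but you divide by total reads at the site, so abundance cancels. It would matter if kinase coverage were too thin to measure a fraction. At 60 FPKM and 34 million pairs, though, you have roughly 2,000 fragments per kilobase, or a few hundred reads per site. That's enough to distinguish, say, 15% from 5% in triplicate, and the chaperone's extra depth just tightens its estimate.

Heavy editing would compress the ratio, since a site can only be edited once. A chaperone score of 5% predicts roughly 14% for the kinase, while 20% predicts roughly 49%, so the order is preserved.

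I'd expect the kinase to score higher, by close to threefold as long as editing is modest.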